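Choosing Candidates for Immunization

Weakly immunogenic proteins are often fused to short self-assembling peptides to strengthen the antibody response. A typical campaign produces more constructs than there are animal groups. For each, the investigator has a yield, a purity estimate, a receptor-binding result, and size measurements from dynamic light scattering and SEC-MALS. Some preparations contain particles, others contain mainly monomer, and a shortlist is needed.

Both size measurements describe the protein in dilute buffer, whereas the response develops in tissue. A fusion that appears monomeric by both can nevertheless be substantially more immunogenic than unfused antigen. Crowding may favor weak oligomers, or the peptide may engage antigen-presenting cells, but neither mechanism is established. The essential rule is therefore to set no minimum size.

First, remove constructs that are impure, precipitate, yield too little or have lost native binding. Record size and retain monomeric fractions.

Second, look for avidity by surface plasmon resonance. Pass equimolar fusion and unfused antigen separately over immobilized receptor, for example at 200 nM for two minutes, and monitor dissociation for fifteen minutes. Plot ln(R/R0) against time, with R the response and R0 its value at the start of dissociation. Simple binding gives a slope of −koff. Judge differences against the scatter of about six repeats. A shallower slope or stronger receptor ELISA signal is encouraging, but neither is required.

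Third, if animals are available, inject comparably dye-labeled fusion and unfused antigen into opposite footpads. Image the popliteal nodes for at least 72 hours and compare sides within each animal. A fusion that trails on the first day can lead on the third.

Fourth, fill the groups using these hints, prior evidence of peptide assembly and variety of peptide type, deliberately including apparent monomers. Resolve ties in favor of small or shielded scaffolds, which tend to attract fewer antibodies than large cages.

Finally, immunize alongside unfused antigen with the same domain boundaries, dose and adjuvant. Measure neutralization, antigen titers and anti-scaffold titers. Because the supporting evidence is limited and supplies no cutoffs, check whether any screen tracked the outcome.

Sizing remains a valid requirement when the product must be a defined particle or its epitopes depend on oligomerization.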